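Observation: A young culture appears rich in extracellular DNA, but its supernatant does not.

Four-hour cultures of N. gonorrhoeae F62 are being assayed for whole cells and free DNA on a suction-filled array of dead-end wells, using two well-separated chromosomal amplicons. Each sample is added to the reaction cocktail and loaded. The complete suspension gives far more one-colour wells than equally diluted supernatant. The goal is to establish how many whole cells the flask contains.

The customary setup puts bacteria into the cocktail before partitioning, which exposes them to alkaline reagents while their DNA is still free to spread. Gonococci that lyse at this stage can supply the extra one-colour wells and go uncounted. Supernatant has few cells to lose, hence the mismatch. Rushing cannot be relied on to stop this.

Reorder the additions so that confinement precedes reagent contact. On a 12 µL, 2,000-well array, begin with about 250 colony-forming units in 2.5 µL of Graver-Wade medium. Only once that is in the wells, introduce 8 µL of cocktail, including 5 µL of 2x master mix. Chase it with oil at once, and begin cycling with 10 minutes at 95°C.

Divide the double-negative fraction by the product of the two amplicons' negative fractions, and take the natural logarithm to get cells per well. Scale by dilution and divide by suspension volume per well.

One-colour counts should now approach the supernatant's, with some remaining from autolysis. The improvement has no established size, so retain one premixed reaction for comparison.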